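Whatever delivers an activity has effects of its own, and a control lacking the whole package confuses the two. Fly geneticists use an insertion called repo-GAL4 to switch on replacement genes in glia. The insertion alone can worsen a mutant's overlong nerve cord, possibly by disrupting a glial gene. Against mutants without it, a real rescue can look like nothing.

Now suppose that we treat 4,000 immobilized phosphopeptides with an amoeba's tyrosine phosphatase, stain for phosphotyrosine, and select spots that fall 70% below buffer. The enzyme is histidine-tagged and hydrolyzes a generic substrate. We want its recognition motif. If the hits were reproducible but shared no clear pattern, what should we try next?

Before you tighten the threshold, notice that our baseline also lacks the whole package. Any effect of the carrier gets added to the effect we want. In flies, the carrier is the insertion. Here it is the protein, which could cover spots, along with any contaminants. The fly error hides a rescue, whereas ours would add false substrates and might bury a motif.

So we don't yet know that those dim spots lost phosphate. On thin evidence, and for reasons nobody has established, dead enzyme can dim more spots than live enzyme. Run a catalytic mutant at the same concentration. You can subtract the baseline in flies, but don't do so automatically here, because the mutant may hold on to real substrates. Stain for the enzyme to see where it stays. Then test top hits, a random non-hit and a known substrate in solution by HPLC, and rebuild your motif from peptides that yield product.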